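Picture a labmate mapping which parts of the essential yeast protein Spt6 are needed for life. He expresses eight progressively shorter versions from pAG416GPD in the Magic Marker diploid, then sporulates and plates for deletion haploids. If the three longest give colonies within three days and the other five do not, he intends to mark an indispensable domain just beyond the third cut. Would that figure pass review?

His figure could put the boundary in the wrong place and mark a dispensable region as essential. Haploid-selection plating of Magic Marker strains can miss as much as about a third of real rescue, including partial rescue and even rescue by an intact yeast gene.

He should transform the ordinary SPT6 heterozygote separately with the five short constructs, full-length SPT6 and empty vector, then dissect tetrads without selection. After a week, every colony should be replica-plated, especially tiny ones and third survivors. Those that withstand G418 but not 5-FOA are deletion spores sustained by the plasmid. Consistently poorer growth than with full-length SPT6 indicates partial function. A truncation fails only if both controls behave and it rescues nothing despite turning up in plenty of wild-type spores.

As plating performs differently in different labs, he should also replate these constructs and controls, trying extra cells and extra days. Agreement with tetrads, with full-length SPT6 passing, would let him limit future dissections to important negatives. For this figure, he should draw the boundary from the tetrads.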